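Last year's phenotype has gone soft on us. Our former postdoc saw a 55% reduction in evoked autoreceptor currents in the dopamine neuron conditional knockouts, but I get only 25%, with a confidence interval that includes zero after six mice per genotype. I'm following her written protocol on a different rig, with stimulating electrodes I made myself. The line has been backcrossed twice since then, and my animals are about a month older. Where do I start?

Start by checking whether the two results really disagree. If your interval is roughly symmetric around 25% and includes zero, it reaches at least 50%, and her estimate has uncertainty too. First estimates also tend to run high. Reanalyse both datasets blind, with the mouse as the unit, and test the genotype by experimenter interaction.

Then compare absolute currents. Smaller control responses would point towards your electrodes or rig, while larger knockout responses would suggest compensation, incomplete deletion or a spared input. Stimulation is my leading technical suspect, since a strong stimulus can mask a deficit. Run input-output curves, ideally with one of her electrodes, and match placement and measured bath temperature. Ask her how she chose intensity and rejected cells, since that rarely gets written down.

Your electrodes might also recruit more norepinephrine axons, which add a small D2 current that the knockout spares. That is unlikely to explain the whole gap, but you can suppress them in both genotypes with the α2 agonist UK14,304 (1 µM) and compare what remains. Reverse with 1 µM idazoxan to exclude rundown.

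Meanwhile, regenotype and confirm deletion in tissue. Include a PCR for the recombined allele, because germline recombination can leave supposed controls missing a copy.

If those checks pass, run a blinded littermate cohort at her original age, powered for about a 30% reduction. End recordings with a saturating quinpirole application to help separate altered release from altered receptor signalling. If the effect returns, compare ages directly. I'd pursue background last, using earlier stock if you have any, and accept that the true effect may simply be smaller.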